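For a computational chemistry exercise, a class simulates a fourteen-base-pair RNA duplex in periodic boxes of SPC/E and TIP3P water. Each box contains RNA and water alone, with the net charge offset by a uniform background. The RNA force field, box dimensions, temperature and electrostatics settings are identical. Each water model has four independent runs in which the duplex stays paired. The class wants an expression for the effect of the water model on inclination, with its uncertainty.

The usual approach is to subtract one mean inclination from the other and assign the difference to water. This is flawed when each water comes with its own ion parameters. The K⁺ commonly paired with SPC/E binds more at phosphates and in the major groove, so the subtraction then mixes two effects. Whether that happens here follows from how the data arise.

Write the average from one run as

I = μ + W(w) + P(p) + C(w,p) + ε,

where μ is a baseline, W depends on water model w, P depends on ion set p, C is their interaction, and ε is sampling error. Subtracting two matched setups gives an expected difference of ΔW + ΔP + ΔC. Isolating water would ordinarily require extra runs with the ion sets exchanged.

These boxes, however, hold only RNA and water. The uniform background has no radius or well depth, cannot bind in a groove, and is the same in both systems. P and C therefore drop out, leaving an expected difference of ΔW. Plain subtraction is correct, and the class can proceed as follows.

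1. Discard the equilibration period of each run.
2. Average inclination over the central ten pairs, omitting two at each end because they fray. For the same reason, avoid end-to-end distance.
3. Treat each run's average as one observation, since successive frames are correlated.
4. Calculate the mean m and standard deviation s of the four observations for each water.
5. Estimate the water effect as D = m(SPC/E) − m(TIP3P).
6. Since independent variances add, take its standard error as √[s(SPC/E)²/4 + s(TIP3P)²/4], and form a Welch confidence interval.

If the interval excludes zero, report that the water model changes inclination under these conditions. An ion-free box is an idealization, so D need not equal the water effect in salt solution, and it does not identify the more realistic model.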